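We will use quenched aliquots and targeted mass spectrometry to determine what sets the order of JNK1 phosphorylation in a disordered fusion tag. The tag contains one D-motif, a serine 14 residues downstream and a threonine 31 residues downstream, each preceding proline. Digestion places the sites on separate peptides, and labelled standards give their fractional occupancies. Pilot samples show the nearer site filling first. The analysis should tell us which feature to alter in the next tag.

JNK1 rates about 13 to 43 residues downstream of a D-motif mainly reflect acceptor identity and flanks, however occupancy is measured. Our nearer site is also the serine, normally the faster acceptor, so its lead cannot establish a distance effect. We will separately exchange whole site segments, exchange acceptors alone, and shift the motif, keeping both sites within that range because upstream sites are suppressed. Fitting p(t) = 1 − exp(−kt) will show whether rates follow sequence or position. We expect sequence, but prior evidence is limited and inconsistent between laboratories, so these comparisons will decide.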